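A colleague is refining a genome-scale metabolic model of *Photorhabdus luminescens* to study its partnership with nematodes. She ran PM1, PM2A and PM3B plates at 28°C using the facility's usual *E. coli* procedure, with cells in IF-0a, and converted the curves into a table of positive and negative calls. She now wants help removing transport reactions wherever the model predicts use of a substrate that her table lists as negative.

The negative calls cannot yet justify deleting reactions. IF-0a has been reported to inhibit both respiration and growth of *Photorhabdus*, so pruning could write an assay artifact into the model. Tested strains also need organic nitrogen, without which carbon wells can fail regardless of their substrate.

She should first compare IF-0a with ammonium-free M9 at equal dye and cell density, supplying mannose and Casamino Acids in both. Less color in IF-0a would implicate the fluid. This check matters because the evidence comes from a single laboratory.

She should then repeat the plates in that M9, made from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, plus 1× Dye Mix A. PM1 and PM2A need 0.05% w/v Casamino Acids, whereas PM3B needs 20 mM D-mannose. A 1:100 dilution of an 85% transmittance suspension provides the inoculum.

Curation can resume once triplicate 48-hour curves have been scored against their negative controls. Even then, the calls describe respiration, which may differ from the growth her model predicts.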